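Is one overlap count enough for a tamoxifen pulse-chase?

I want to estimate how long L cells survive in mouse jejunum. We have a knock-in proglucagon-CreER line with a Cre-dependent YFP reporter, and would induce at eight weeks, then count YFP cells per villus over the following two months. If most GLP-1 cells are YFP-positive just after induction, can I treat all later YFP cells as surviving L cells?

Accepted answer: That overlap tells you how many L cells you labelled, but your survival curve also depends on whether anything else carries YFP.

The constitutive BAC proglucagon-Cre driver labels GLP-1-negative mesenchymal cells in the villus cores of mouse small intestine, a pattern missed in newborns and by direct promoter reporters. It isn't established whether knock-in or adult-induced drivers do the same. If yours does, whole-villus counts would include stromal cells as surviving L cells.

At your actual chase ages, stain jejunum for YFP and GLP-1, including identically treated Cre-negative reporter littermates. Tally the lamina propria apart from the epithelium. YFP-positive, GLP-1-negative mesenchymal cells seen in the cores only with Cre show stromal labelling.

For further characterisation, you can pair YFP separately with vimentin and α-smooth muscle actin. Don't use either as an automatic filter, since each misses some labelled stroma in the BAC line and some L cells express vimentin. Weigh location, shape and hormone staining together.

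Build your curve from the YFP cells that are both epithelial and GLP-1-positive.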